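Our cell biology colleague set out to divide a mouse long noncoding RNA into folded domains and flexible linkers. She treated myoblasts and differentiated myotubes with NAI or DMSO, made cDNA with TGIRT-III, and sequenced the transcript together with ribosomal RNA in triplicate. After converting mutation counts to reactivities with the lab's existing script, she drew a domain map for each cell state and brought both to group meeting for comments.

The usual script puts all four bases on one scale and treats low reactivity as a sign of pairing, which misleads if one base reports poorly. With NAI and TGIRT-III, that base can be adenine, even though it is normally prominent in other SHAPE protocols. An adenine-rich linker could then be drawn as a folded domain. This expectation comes from a single protocol, so she should test it in her cells, without assuming any order among C, G and U.

First, she should retain positions with at least 1,000 reads in both the NAI and DMSO libraries and take the difference between their mutation rates.

Second, before any scaling, she should plot cumulative distributions of treated and control rates for every base in each cell state. Dividing adenine's mean increase by that of the other bases measures the gap, which should be consistent across her triplicates.

Third, she should compare bases at ribosomal positions known to be unpaired and accessible. If adenine falls short even there, the assay is the likely source. The rates cannot tell her whether fewer adducts form or the enzyme converts fewer into mutations.

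Fourth, she should ask whether ribosomal adenines still separate into paired and unpaired groups. If so, she can normalize each base on its own. If not, she should remove adenine constraints from folding, because stretching an uninformative signal only enlarges noise. Both remedies are unproven precautions, and either must improve agreement with the known ribosomal structure to be kept.

Fifth, she should judge domains over 50-nucleotide windows. To compare cell states, she can take log2 reactivity ratios at matching positions with positive values and smooth them over 10 nucleotides. Above all, she should repeat comparisons between regions with adenines left out, since a window average inherits its composition bias. A domain that depends entirely on low adenine values should be marked unresolved.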